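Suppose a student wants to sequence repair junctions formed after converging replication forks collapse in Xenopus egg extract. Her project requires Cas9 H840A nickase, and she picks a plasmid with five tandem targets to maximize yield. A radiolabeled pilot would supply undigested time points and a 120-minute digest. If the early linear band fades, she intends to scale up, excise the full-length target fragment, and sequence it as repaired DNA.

**1. Would a fading linear band justify sequencing?**

No. Breaks can vanish without detectable synthesis. In egg extract, five H840A targets collapse converging forks efficiently but yield no detectable completion, so her fragment would largely represent daughters that never broke.

**2. How should she measure repair first?**

She should run one-target and five-target plasmids together, each with a nuclease-dead control. Early linear (L) and circular (C) monomers give the collapsed fraction, f = 2L/(L + C). She then normalizes the digested target fragment to an unnickable fragment and to the dead control. Repair is the excess over 1 − f/2, adjusted for replication efficiency.

**3. Which plasmid should she scale up?**

The array qualifies only if it clearly exceeds that baseline and repairs as well per collapse. If it repairs less, she should use one target, which gives inefficient collapse but detectable, variable synthesis in this extract.

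A classmate asks, "Do we actually know why five do worse?"

The cause is unsettled. Lingering Cas9 molecules might obstruct repair, and some products might migrate elsewhere in the gel. She should characterize any shifted material and sequence from the plasmid that repeatedly beats its baseline.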